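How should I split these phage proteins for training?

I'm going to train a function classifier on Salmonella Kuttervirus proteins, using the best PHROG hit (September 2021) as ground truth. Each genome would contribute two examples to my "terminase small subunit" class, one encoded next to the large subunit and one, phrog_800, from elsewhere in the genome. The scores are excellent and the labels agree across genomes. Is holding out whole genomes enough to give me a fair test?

Best answer: Fix the labels before splitting. That second small terminase is probably misnamed, and your test set would reward the classifier for learning the mistake. Agreement across genomes confirms nothing, since they all copy one family name.

When a normally single role turns up twice, inspect structural hits and neighboring genes. Search the phrog_800 profiles against pdb70 and look for a deoxynucleoside kinase match covering most of the protein, with predicted nucleotide metabolism genes alongside. Where both appear, remove the protein from your terminase class, relabel it "putative deoxynucleoside kinase", and retain the PHROG name in your metadata.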